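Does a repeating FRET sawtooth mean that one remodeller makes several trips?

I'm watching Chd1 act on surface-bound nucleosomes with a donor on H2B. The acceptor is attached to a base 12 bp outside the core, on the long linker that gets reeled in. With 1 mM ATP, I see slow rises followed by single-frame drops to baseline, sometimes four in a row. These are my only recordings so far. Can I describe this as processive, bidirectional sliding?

Not yet. Your acceptor may hinder its own passage into the core, so each tooth could be an aborted attempt. Repeated snaps to baseline fit slipping better than travel past the donor.

The most useful next experiment is a native sliding gel. Remodel your exact construct alongside unlabelled and exit-labelled versions with identical linkers and conditions. Compare where the products run and their share of total nucleosome intensity. If yours lags, report inward movement with possibly dye-induced resets, and measure steps using an exit dye and a long entry linker.

You also need movies without enzyme, with enzyme alone, and with enzyme plus a non-hydrolysable analogue. Mere binding can produce roughly half-height rises that reset just as often. Compare heights and reset frequencies in one donor class, with blinks and bleaches removed, and assign only what ATP adds to hydrolysis.

Obstruction is supported by just one enzyme and label position, and experience elsewhere is mixed, so check yours. Normal gel sliding and ATP-dependent resets would leave reversal plausible. Meanwhile, state both caveats.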